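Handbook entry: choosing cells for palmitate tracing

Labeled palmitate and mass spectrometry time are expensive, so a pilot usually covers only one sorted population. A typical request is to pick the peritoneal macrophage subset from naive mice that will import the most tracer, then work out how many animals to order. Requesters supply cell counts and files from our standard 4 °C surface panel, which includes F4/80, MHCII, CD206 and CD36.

A cold surface stain counts only the CD36 exposed at that moment, and MHCII-high macrophages expose more within 20 minutes at 37 °C. Choosing the big, CD36-bright F4/80-high residents would commit the pilot to cells that take up less BODIPY C16 than the dimmer MHCII+CD206+ subset.

1. Make MHCII+CD206+ cells the provisional choice, using both markers to resolve them.
2. Stain a fixed, permeabilized aliquot for two hours at 4 °C with Fc block. Look for higher CPT1A and SDHA, because these accompany high uptake here, while ACC1 and G6PD are higher in residents. Higher Cd36 and Pparg transcripts strengthen the case.
3. Confirm before ordering, since profiles are only a guide. Give live cells 5 µM BODIPY C16 in RPMI with 0.5 mM BSA for 20 minutes at 37 °C. Wash twice in cold BSA buffer, stain for viability and subsets, acquire immediately and compare within each mouse.
4. Divide the required cell number by the winning subset's sorted yield per mouse. Using resident yields would leave you short of this minor population.

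Uptake alone does not show that the tracer will be oxidized.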